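Deleting a tail-anchored protein's hydrophobic anchor is a common purification shortcut, but it risks a false negative in membrane assays. In nuclear patch recordings, purified full-length Bcl-xL inhibits the IP3R1 channel at 1 µM, and more weakly at 0.1 and 0.3 µM. Anchorless Bcl-xL has no detectable effect at 1 µM. Purified anchorless Bcl-2 does inhibit, so a relative's behavior cannot justify a truncation.

The loss comes from the missing tail, and not from gross misfolding. Anchorless Bcl-xL is helical and more heat-stable than full-length protein, so folding checks will not warn you. How the tail helps at the channel is unknown. In liposomes, full-length protein halves Bax-driven dye release near 20 nM, whereas anchorless protein fails up to 500 nM but inhibits at 5–10 µM. Whether higher doses also inhibit the channel isn't established.

Start with full-length protein, residues 1–233, and use the truncation lacking 209–233 only for comparison. Expression in E. coli and nickel purification with an N-terminal His6 tag is workable. However, soluble bacterial Bcl-xL is sometimes clipped, reportedly after residue 218, which N-terminal tags and ordinary SDS-PAGE miss. Confirm the tail by intact mass or isoelectric focusing. If it is clipped, first try inclusion bodies or the nanodisc-inserted fraction from cell-free synthesis. Both provide full-length protein, though its activity on the channel isn't established.

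Check activity independently on membranes. A workable assay titrates 8–500 nM Bcl-xL against dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim, normalized to release without Bcl-xL.

Then compare both constructs on the channel at matched doses, beside vehicle. Use submaximal agonist: with 200 nM Ca²⁺ and 5 mM ATP, full-length protein inhibits at 1 µM IP3 and at a threshold dose of 100 nM, but not at 10 µM. Sensitization by Bcl-xL has also been reported, and that disagreement is unresolved, so include threshold IP3 to check for it. Anchorless Bcl-2 serves as a positive control only as purified protein, since it fails to suppress Ca²⁺ release in COS-1 cells.

It isn't established whether Bcl-xL needs its anchor to regulate IP3 receptors in cells, or whether the pattern extends to other channels or other tail-anchored proteins, so make the comparison in those cases too.

If both constructs work equally well, the truncation is usable under those conditions. If neither works, check liposome activity, agonist dose and the positive control before ruling out regulation. If only full-length protein works, use it, and test higher doses before calling the truncation inactive.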